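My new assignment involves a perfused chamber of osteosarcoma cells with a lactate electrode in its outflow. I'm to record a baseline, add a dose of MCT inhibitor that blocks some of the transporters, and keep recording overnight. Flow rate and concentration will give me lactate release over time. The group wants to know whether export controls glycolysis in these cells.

The electrode alone can't settle this. Glycolytic pancreatic cultures sustain output despite partial blockade, possibly through lactate build-up, but labs disagree, and osteosarcoma output can stay down. I must check ours.

I'll compare sustained release with permeability, measured by rapid lactate washout with a pH dye, both early and next morning. If release stays low, I'll check cell number, L-lactate tolerance at matched pH, and intracellular pH, since acidity slows glycolysis. I'll argue for export limitation only if flux falls proportionally with permeability while intracellular pH holds.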